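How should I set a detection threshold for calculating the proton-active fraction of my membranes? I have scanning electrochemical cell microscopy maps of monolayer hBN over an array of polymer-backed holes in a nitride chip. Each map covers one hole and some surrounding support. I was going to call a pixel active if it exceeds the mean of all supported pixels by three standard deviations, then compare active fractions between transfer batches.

Fix the blank first. Wrinkles connected to a hole can carry real proton current over intact nitride, probably through water beneath them. Including them raises your threshold, making wrinkled batches look less active.

Overlay each map on atomic force microscopy images taken after coating, and trace ridges to holes, including those outside the frame. Calculate your mean plus three standard deviations from flat support only, away from ridges and rims. Tally connected active lines separately, and check unconnected spots for leaks. Such conduction has rarely been documented, so let the overlay show whether you have it.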